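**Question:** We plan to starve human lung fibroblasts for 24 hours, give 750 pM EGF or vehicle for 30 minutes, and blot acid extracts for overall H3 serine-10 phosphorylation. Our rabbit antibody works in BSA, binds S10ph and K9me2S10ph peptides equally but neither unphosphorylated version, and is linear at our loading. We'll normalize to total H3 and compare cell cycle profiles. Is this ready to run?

**Best answer:** You are judging an amount through one binding site, so ask whether anything nearby could obstruct it and make the target seem scarce. Proteins on nanoparticles, for instance, label poorly in serum, probably because other proteins settle loosely over them.

On H3, the obstruction would be dimethylated lysine 9. In starved fibroblasts, the EGF-induced phosphate can appear on tails carrying that mark, which many H3S10ph antibodies cannot bind. Labs report mixed results, so anyone with an uncharacterized antibody should check it on peptides and run a validated H3K9me2S10ph antibody alongside.

But missing the response this way requires an antibody that rejects the methylated tail, and your peptide information already answers that. Yours should report both forms together, which is the total you want. Run the blots as planned, divide each signal by total H3, and express it relative to the vehicle mean.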